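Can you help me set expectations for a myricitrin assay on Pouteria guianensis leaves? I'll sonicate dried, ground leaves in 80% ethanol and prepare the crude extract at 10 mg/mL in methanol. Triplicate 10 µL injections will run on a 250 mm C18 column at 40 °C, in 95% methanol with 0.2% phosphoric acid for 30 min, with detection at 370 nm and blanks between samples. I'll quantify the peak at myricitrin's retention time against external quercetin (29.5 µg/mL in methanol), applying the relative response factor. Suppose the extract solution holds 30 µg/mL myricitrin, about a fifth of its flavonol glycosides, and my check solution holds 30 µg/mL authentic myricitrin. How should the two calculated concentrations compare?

Let's follow a myricitrin molecule. It passes through sonication in ethanol, then waits in methanol in the vial. Could it lose its rhamnose or oxidise? With ordinary handling, little should happen, and a few minutes in dilute acid at 40 °C is too mild for much hydrolysis. We expect it to reach the detector intact.

Now we inject it. It is a polar glycoside with many hydroxyl groups, surrounded by 95% methanol, so it has almost no reason to settle into the C18. It travels with the solvent front, emerging at roughly 2.5 to 3 minutes if we assume a 4.6 mm column at 1 mL/min. The other flavonol glycosides experience the same thing and arrive alongside it. Running for 30 minutes adds no separation.

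At the detector, could those neighbours suppress or enhance its own response? This is absorbance, with no ionisation step, so within the linear range that effect should be small. But they absorb at 370 nm themselves, and their signals add to the peak. If myricitrin is a fifth of the pool, we have about 150 µg/mL of glycosides with broadly similar chromophores under that peak. In the check solution it travels alone, so the peak looks convincing, and clean blanks reveal nothing wrong.

We should therefore get about 30 µg/mL for the check, provided the response factor applies to these conditions, and roughly 150 µg/mL for the extract, about fivefold too high. The exact figure depends on relative absorptivities and other unretained absorbers. Matrix matching or standard addition would not remove this overlap. We need real retention, for example a gradient from about 20 to 70% methanol in acidified water, followed by a wash. We should then confirm peak purity, ideally by LC-MS with a volatile acid, and redetermine the response factor.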